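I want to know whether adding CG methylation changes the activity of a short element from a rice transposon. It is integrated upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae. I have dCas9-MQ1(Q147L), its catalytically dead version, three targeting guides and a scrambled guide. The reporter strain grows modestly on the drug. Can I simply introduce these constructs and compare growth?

Best answer: Yes, that design suits your question. A methyltransferase test can miss a response when the host has already methylated the reporter, as may happen in agroinfiltrated Nicotiana benthamiana, where you would also target a demethylase. Your reporter is in budding yeast, which has no DNA methylation of its own. The element starts unmethylated, and a demethylase would have nothing to remove.

Test each guide separately, making sure that one is central, because editing appears to be local. Compare targeting and scrambled guides across at least eight colonies each, using matched starting densities with and without aureobasidin A. Divide the targeting/scrambled growth ratio for active MQ1 by the same ratio for dead MQ1. On the drug, a value reproducibly above one suggests that methylation supports activity, and a value below one suggests repression. Similar shifts with both proteins point to binding.

Confirm the added methylation by bisulfite sequencing, and check whether methylation inhibitors reverse any effect. Yeast lacks plant regulators, so unchanged growth would not establish that the element is insensitive in rice.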